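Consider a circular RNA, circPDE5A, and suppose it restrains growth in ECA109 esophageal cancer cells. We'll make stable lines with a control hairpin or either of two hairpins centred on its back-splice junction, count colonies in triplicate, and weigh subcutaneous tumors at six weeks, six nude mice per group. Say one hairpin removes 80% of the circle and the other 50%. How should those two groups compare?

We start from what remains. One line keeps 20% of its circPDE5A and the other keeps 50%, a 2.5-fold difference. If the circle restrains growth, both lines have had a brake loosened, and the first has had it loosened further. We need not expect growth to rise in proportion, since the response could have a threshold or level off.

We might wonder whether the hairpins also reduce linear PDE5A mRNA, which shares the circle's exons. However, a hairpin centred on the back-splice junction matches only about half its length to either corresponding site in the linear transcript, which is generally too little for efficient cleavage. That gives us no good reason to expect a different order.

We should also separate the expected order from how sharply we will see it. Triplicate colony counts are usually fairly tight, whereas xenograft weights vary considerably between mice. With six animals per group, individual tumors from the two knockdown lines will probably overlap, and the gap between their means may fall short of significance even if the stronger knockdown clearly differs from the control.

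We therefore expect the 80% knockdown to give more colonies and heavier tumors on average than the 50% knockdown, with the 50% group lying between it and the control.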